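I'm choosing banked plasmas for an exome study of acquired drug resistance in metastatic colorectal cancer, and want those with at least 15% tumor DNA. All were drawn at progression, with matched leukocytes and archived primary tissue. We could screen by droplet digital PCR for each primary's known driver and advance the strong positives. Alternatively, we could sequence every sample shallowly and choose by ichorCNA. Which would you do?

People usually ask first about blood-cell mutations contaminating the exomes, but your matched leukocytes will let you filter those.

The choice turns on whether one inherited label should decide entry for a population that may have changed since it was labeled. A screen like that silently loses whatever no longer registers, and since rejects get no further testing, nobody finds out.

Your label is a driver identified in old tissue. Plasma can test negative for it and still show substantial tumor signal across the genome. Clonal evolution and heterogeneity are possible reasons, as is assay failure, with none proven. If evolution contributes, you could be excluding some of your most informative patients.

I would take the shallow sequencing, because even a 0.1% PCR detection limit cannot tell you that a negative sample is poor in tumor DNA. Include healthy plasmas that weren't used for normalization and a few patient plasmas already known, by separate evidence, to have low burden. These will locate your floor. It can sit around 5% even with 6× coverage and low-purity settings, though many datasets run below 3% or down to zero, so don't borrow another laboratory's figure.

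Advance samples that reach 15% and stand well above that floor, including any that prove driver-negative. Before paying for their exomes, check their gains and losses against the primary. Record the others as below your selection threshold, since even those scoring zero may contain tumor DNA.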